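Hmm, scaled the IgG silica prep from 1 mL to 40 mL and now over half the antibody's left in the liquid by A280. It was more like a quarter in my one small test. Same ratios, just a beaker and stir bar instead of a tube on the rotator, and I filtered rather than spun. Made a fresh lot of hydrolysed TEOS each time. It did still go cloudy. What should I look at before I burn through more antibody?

My first suspect is the filtration. Fine particles that would have pelleted can pass through a filter, carrying antibody and inflating A280 by scattering. Spin 1 mL of filtrate at full microfuge speed for ten minutes, reading A280 and A340 before and after. A pellet or a drop in both readings means you should spin the rest to recover it. Compare total amounts too, allowing for washes.

If the antibody really is dissolved, mixing is next. TEOS hydrolysate entering a slowly stirred beaker can condense locally before meeting much protein, so add it dropwise into well-moving liquid, without foaming. Also check the filtrate's pH, since the acidic hydrolysate slows condensation if it pulls the buffer much below 7. Finally, fresh hydrolysates can differ, so fix the hydrolysis time and use each promptly once it's a single clear phase.

Your one small test may also have been lucky. Using one hydrolysate, run two 1 mL tubes and a stirred 5 mL batch, then spin half of that batch and filter half. That separates repeatability, mixing and collection. If only the tubes work, scale up with several tubes on the rotator.

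If even the tubes lose too much, check your antibody's pI, as acidic or near-neutral proteins can be captured poorly in Tris at pH 7, probably because they attract silica weakly. If that fits, 50 mM glycine at pH 7.4 may help. Try 1 mL first and watch the pH, since glycine barely buffers there.

Keep the filtrate in the fridge, as you can probably recover the free antibody on protein A or G.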